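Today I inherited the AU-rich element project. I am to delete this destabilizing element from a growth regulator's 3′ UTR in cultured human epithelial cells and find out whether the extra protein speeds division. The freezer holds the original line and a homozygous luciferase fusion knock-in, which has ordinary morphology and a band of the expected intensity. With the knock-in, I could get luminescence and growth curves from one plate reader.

But what would brighter cells with unchanged growth mean? Luciferase might blunt the regulator so that even a surplus stays below the activity needed to speed division. Neither morphology nor band intensity excludes that, and I don't know how likely it is.

So I'll thaw both lines and make the same deletion in each. Background-subtracted luminescence per cell, relative to the tagged parent, will give me expression. My growth conclusion will come from untagged mutants against their own parent. If mRNA rises equally in both backgrounds but tagged cells respond less, I'll suspect the fusion.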